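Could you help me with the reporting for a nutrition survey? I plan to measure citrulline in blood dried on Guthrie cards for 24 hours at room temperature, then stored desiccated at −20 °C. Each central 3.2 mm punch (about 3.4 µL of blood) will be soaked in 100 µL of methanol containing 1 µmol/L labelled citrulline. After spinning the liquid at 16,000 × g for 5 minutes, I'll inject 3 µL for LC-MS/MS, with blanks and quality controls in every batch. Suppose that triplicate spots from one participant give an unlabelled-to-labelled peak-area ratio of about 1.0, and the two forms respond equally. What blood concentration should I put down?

I'll start with the citrulline in the drop of blood. It is present in both plasma and cells, and both dry into the card, so I am measuring whole blood. It isn't volatile, and little should be lost in a day of drying followed by desiccated freezing. Red-cell arginase can keep working briefly, but it turns arginine into ornithine, so it won't add citrulline. The punch then takes about 3.4 µL, with some dependence on haematocrit and spot size.

Extraction is where I would look hardest. The label starts in the methanol, so it cannot correct for citrulline left in the paper or trapped in precipitated protein. Could 100 µL be too little? It is about thirty times the original blood volume, and the resulting citrulline concentration is only around 1 µmol/L, so saturation is implausible. To hold back half, the punch would have to retain as much as all the surrounding solvent. Methanol at this ratio is a routine way of extracting amino acids from blood spots, and with a normal soak I would expect a modest shortfall, roughly a tenth or two at most, which spotted quality controls of known concentration would reveal.

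Once the citrulline is dissolved, it travels with its label. Liquid left in the paper or pellet, evaporation, the 3 µL injection and ion suppression affect both alike, leaving the ratio intact. Arginine's heavier isotope shares citrulline's nominal mass, but ordinary chromatographic separation deals with that.

That leaves the arithmetic. The methanol supplies 100 pmol of label, so a ratio of 1.0 means 100 pmol of citrulline from the punch, and dividing by 3.4 µL gives 29.4 µmol/L. I would put down about 29 µmol/L, described as whole-blood citrulline from a dried spot, assuming 3.4 µL per punch.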